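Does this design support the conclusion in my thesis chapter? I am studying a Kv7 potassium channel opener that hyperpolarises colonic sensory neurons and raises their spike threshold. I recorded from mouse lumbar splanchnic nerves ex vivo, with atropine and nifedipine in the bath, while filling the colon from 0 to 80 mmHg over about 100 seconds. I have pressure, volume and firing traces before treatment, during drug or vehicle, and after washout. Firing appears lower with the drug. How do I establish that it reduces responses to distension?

Yes, the design suits your question, and you can analyse the recordings you have.

Ramps this short can mislead when a drug works by inhibiting neuropeptide release or signalling. They evoke firing without a detectable substance P component, so testing such a drug calls for prolonged filling, about 10 minutes to 120 mmHg. Your opener acts directly on membrane potential and spike threshold. Those govern firing throughout any ramp, so its effect does not depend on peptide building up.

Proceed in the usual way.

1. Check that the last two pretreatment ramps agree in each preparation. Apply the same stability criterion to both groups, ideally without knowing which treatment was given.
2. Measure resting firing just before each ramp. Report it separately, because the opener may lower spontaneous activity too.
3. Calculate firing in fixed pressure bins, such as every 5 mmHg, and subtract that ramp's resting rate.
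4. Divide each value by the peak increase during the last pretreatment ramp and multiply by 100.
5. Plot these percentages against pressure, and calculate the area under the curve for each preparation.
6. Compare areas between drug and vehicle groups, with the animal as the unit of replication. Report the difference and its confidence interval. The vehicle group accounts for drift over repeated distensions.
7. Compare the pressure-volume curves. A change in compliance would alter how far the wall stretches at a given pressure and complicate your interpretation.
8. Examine the washout ramps. Recovery argues against a deteriorating preparation, although slow washout can leave it incomplete.

If firing falls more with the opener than with vehicle and compliance is unchanged, you can conclude that it reduces distension-evoked afferent firing, consistent with lower excitability. To attribute the effect specifically to Kv7 channels, test whether a blocker such as XE991 prevents it, using the same ramps.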